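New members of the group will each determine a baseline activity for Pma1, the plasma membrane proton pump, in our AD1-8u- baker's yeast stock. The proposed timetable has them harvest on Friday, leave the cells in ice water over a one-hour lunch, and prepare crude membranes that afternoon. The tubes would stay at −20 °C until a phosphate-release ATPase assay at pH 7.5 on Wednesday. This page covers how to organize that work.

The lunchtime soak and the freezer stay together leave Pma1 undetectable at pH 7.5 in crude AD1-8u- membranes, so replace that timetable.

1. Break cells straight after harvest, because an hour's starvation in ice water alone costs about 80% of the activity.
2. Assay that afternoon, because freezing and thawing alone costs about half.
3. Run replicates with 40 µM oligomycin, with and without 400 µM vanadate, because vanadate by itself also blocks background enzymes.
4. Record the difference between those rates as your baseline estimate, provided it exceeds replicate scatter.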